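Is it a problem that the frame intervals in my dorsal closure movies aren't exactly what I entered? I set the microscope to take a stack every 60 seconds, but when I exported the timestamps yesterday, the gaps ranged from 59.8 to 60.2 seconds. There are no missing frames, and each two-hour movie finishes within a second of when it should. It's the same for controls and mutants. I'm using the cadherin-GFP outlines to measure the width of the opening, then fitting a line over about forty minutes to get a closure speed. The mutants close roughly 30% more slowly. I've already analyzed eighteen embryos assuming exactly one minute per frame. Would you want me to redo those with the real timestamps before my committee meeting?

No, I wouldn't ask you to redo them. That's normal timing jitter, and assuming one minute per frame is fine.

Your worst interval is off by about 0.3%, and the errors aren't accumulating, since each movie ends within a second of schedule. A one-second error over a forty-minute fit would change the speed by about 0.04%. That is negligible next to a 30% difference, and both genotypes have the same jitter anyway.

For the meeting, show each embryo's closure speed as a point, with the mean and confidence interval for each genotype. If anyone asks about timing, say that stacks were acquired every 60 ± 0.2 seconds, verified against the timestamps.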